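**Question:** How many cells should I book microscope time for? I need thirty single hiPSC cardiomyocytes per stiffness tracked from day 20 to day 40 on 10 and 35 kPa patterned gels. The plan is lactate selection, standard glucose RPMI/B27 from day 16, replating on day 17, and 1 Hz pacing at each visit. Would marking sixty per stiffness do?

**Best answer:** You're treating dropout as a fixed rate, but it depends on weeks of husbandry, and what produces the most impressive cells early may keep the fewest alive. Your day 16 switch is the candidate. Glucose can give larger, stronger cells at day 20 that then weaken and die sooner, especially at 35 kPa, leaving that group badly underpowered.

Settle the medium before booking. Cells can stay in selection medium through day 40 without recovering in glucose, so continue glucose-free RPMI with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate, feeding every two days. The benefit isn't consistent between labs, so check both media in a full-length pilot at each stiffness. Then divide thirty by your retention. With continued lactate, budget for about ninety cells on soft gels, and more on stiff ones.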